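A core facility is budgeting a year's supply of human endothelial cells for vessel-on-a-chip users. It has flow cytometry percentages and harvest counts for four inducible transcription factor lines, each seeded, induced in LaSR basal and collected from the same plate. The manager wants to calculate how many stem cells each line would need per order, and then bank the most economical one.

Dividing demand by the existing yields treats conversion as fixed for each factor. Yet sparse replating can raise SOX17 positivity roughly tenfold, and plain DMEM/F12 can triple ETV2's.

First test every line in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 at about 18,000 cells/cm². Keep both arms, because replating evidence comes mainly from one line.

Carrying forward fraction r of N starters gives H cells with positive fraction p, so yield is Y = (p × H)/(r × N). Budget demand/Y starters, using each line's best condition.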